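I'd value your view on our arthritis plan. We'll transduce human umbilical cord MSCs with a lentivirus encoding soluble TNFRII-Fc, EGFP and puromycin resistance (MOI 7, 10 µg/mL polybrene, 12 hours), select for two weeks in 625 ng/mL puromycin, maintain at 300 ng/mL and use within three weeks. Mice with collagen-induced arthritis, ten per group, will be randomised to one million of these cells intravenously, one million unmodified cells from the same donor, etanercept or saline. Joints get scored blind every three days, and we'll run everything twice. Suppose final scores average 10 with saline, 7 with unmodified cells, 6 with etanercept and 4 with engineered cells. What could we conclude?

The comparison I would examine most closely is engineered against unmodified cells, since they differ in more than TNFRII-Fc. The engineered cells also experience polybrene, lentivirus, EGFP expression and weeks of puromycin. Polybrene at this dose can slow MSC proliferation, and selection and extra culture can promote senescence or favour a subpopulation. To explain your result, though, that handling would have to double the cells' benefit, from three score points to six. Stressed or dying MSCs can be immunomodulatory, so this is conceivable, but unchanged or reduced potency is more likely. Secretion of a TNF blocker is a much better explanation, particularly when etanercept works in the same experiment.

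I also considered whether human cells would last long enough in immunocompetent mice. Most intravenous MSCs lodge in the lungs and are cleared within days. However, a secreted Fc fusion can circulate without the cells reaching the joints, and a short period of suppression can alter the later course of arthritis. Clearance limits claims about sustained delivery, but it would tend to shrink the benefit you are supposing.

The etanercept comparison is narrower. Its effect depends on dose and schedule, which could readily account for two points, and a gap that size may be within the scatter of ten mice per group.

Provided the differences hold in both runs, you could conclude that unmodified MSCs reduce clinical arthritis and that the engineered cells reduce it further, by about 60% against saline compared with 30%. The added benefit is most likely due to TNFRII-Fc, and an identically selected EGFP-only vector group would make that attribution direct. The engineered cells also compare favourably with the etanercept regimen tested, which gives a 40% reduction, although these scores do not establish synergy or general superiority to the drug.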